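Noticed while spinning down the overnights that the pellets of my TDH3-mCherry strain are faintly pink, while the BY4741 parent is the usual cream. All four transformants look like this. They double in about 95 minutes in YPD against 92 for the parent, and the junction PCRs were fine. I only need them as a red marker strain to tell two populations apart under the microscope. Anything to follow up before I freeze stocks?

No, go ahead and freeze them. The TDH3 promoter is one of the strongest in yeast and often makes enough mCherry to tint a pellet pink. Seeing it in all four transformants with correct junctions is what you'd expect, and 95 versus 92 minutes is within ordinary measurement variation.

- Freeze two independent transformants so that you have a backup. Mix fresh overnight culture with sterile glycerol to 15 to 20% final and store at −80 °C.
- For imaging, use log-phase cells grown in synthetic complete medium, or wash them into it, because YPD adds background fluorescence.
- Start with a short exposure through an mCherry or Texas Red filter set, as these cells should be very bright. At your first session, view each strain alone at the same settings to choose a threshold for calling a cell red.

When you score the mixtures, find the cells in brightfield first and then check the red channel, so that the unlabelled population isn't undercounted.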